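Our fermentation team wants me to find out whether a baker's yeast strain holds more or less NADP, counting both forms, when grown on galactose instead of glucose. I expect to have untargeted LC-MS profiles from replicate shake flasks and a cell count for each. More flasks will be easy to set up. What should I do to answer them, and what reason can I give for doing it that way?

My reason for adding a check is that untargeted profiling can misreport the NADP direction despite replicates and controls. That comes from one case in cultured cancer cells. Nobody knows the cause, or whether yeast is affected, so I must test my own system.

I will grow fresh flasks, quench rapidly, extract cold, and measure NADP+ and NADPH separately against calibration curves, comparing both assays per cell. If they agree, the team gets that answer. If not, I will give them the targeted result and the mismatch, unless unequal recovery could explain that result, in which case I will name neither direction.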